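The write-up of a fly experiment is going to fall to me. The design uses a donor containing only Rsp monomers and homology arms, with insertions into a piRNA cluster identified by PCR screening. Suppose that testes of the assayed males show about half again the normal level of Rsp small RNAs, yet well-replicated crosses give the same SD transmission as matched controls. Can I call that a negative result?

I'd hesitate if a transformation marker sat beside the repeats, because 3xP3-DsRed in 38C1 conceals an Rsp insert's weakening of SD-Mad drive despite raised small RNAs. Such an allele needs excision and another round of crosses. But this donor carries no cassette, so there is nothing to remove, and the crosses already test the unmarked insert. I'll give the transmission difference with its confidence interval and write that this insertion has no detectable effect on drive at this dose, in this genotype, against the haplotype tested.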